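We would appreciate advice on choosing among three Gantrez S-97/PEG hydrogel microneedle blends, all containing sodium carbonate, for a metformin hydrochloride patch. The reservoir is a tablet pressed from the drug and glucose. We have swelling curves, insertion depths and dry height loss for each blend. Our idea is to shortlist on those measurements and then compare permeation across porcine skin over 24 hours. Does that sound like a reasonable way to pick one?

Yes, that sequence suits your patch. Gantrez/PEG needs special caution under reservoirs rich in hydroxypropyl-β-cyclodextrin, where needles that pass dry tests can lose their tips in skin by 24 hours. Your tablet contains only a freely soluble drug and glucose, so that cause is absent. You have no reason on those grounds to change polymer or add an excipient substitution arm.

First, drop any blend that deforms too much or inserts unreliably. Use the swelling curves to confirm that the others take up fluid promptly enough to wet the tablet.

Next, mount replicate arrays on skin of similar thickness in Franz cells, using the same application force and tablet mass throughout. Hold the skin surface near 32 °C and maintain sink conditions. Sample over 24 hours, correcting cumulative amounts for the fluid withdrawn.

At the end, give the arrays the usual check for completeness that any removable needle receives. Choose the blend that meets your delivery target most consistently.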